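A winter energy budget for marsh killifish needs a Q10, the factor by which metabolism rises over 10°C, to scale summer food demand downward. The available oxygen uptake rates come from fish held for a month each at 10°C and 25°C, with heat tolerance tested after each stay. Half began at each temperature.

Pooling both orders is customary, but warmth can depress later cold metabolism without an apparent reverse effect.

Let warm history multiply the cold rate C by k < 1, leaving the warm rate W unchanged. The pooled geometric mean becomes C√k. Thus Q10 = (W/C)^(10/15) is inflated by k^(−1/3), understating winter demand.

Contrast log rates between orders at each temperature, with confidence intervals. If only cold rates differ, calculate Q10 from first-period data. This check matters because the evidence covers one species. In future, measure cold first.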